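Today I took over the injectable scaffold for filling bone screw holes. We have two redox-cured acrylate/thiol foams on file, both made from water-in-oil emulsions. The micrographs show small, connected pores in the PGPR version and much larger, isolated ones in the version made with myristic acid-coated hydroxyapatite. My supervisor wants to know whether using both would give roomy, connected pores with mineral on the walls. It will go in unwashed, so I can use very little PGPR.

Simply merging the two recipes is tempting, but PGPR in the starting particle dispersion could cost me the emulsion altogether. Tipping it in at the very end should keep things stable, though so little may never get through the particle shells to open them. I want it to arrive when most particles are attached and there are still new droplets to make.

My base will be monomers, initiator and 8.5 wt% particles. In another vial I will mix PGPR, at 2.5 wt% of monomer, with the same mass of thiol, deducting that from the base. The aqueous phase will be 1% w/v calcium chloride, about 68% of the volume, in three aliquots. The order is first aliquot, second aliquot, PGPR solution, third aliquot, and cure. Each aliquot gets 25-second bouts of hand shaking, because I cannot count on the centrifugal mixer to emulsify with particles present.

I expect modest interconnection at best, and not every lab finds that this timing helps. I will make early and late versions with equal PGPR and search all the fractured foams for windows. Alizarin red staining and cells on unextracted pieces will then show whether the most open one is usable.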